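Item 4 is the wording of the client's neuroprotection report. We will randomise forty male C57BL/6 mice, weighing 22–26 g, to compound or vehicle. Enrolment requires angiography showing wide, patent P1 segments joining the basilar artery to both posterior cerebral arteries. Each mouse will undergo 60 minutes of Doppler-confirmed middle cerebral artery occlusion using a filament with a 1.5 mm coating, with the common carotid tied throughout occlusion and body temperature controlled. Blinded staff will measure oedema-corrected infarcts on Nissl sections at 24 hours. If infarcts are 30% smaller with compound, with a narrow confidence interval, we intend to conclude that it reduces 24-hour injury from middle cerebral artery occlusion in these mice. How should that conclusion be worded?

It helps to ask how the treated mice could end up with smaller infarcts if the compound did nothing. One way is that they received a milder insult. C57BL/6 mice vary considerably in the connection between the basilar and posterior cerebral arteries. When it is poor, a filament and a tied carotid can starve the hippocampus and thalamus as well, so the lesion extends beyond the middle cerebral territory. Doppler over that territory would not reveal this.

Here, though, every mouse must have wide, patent P1 segments, so the basilar artery can supply the posterior territory while the carotid is tied. The short coating also makes it less likely that the filament blocks neighbouring branches. Doppler confirms the intended occlusion, the weight range is narrow, and randomisation leaves any remaining anatomical differences to chance, which the confidence interval allows for. It is therefore fair to name the middle cerebral artery in the conclusion.

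Another way is that the infarcts only look smaller. Swelling inflates a lesion, so a drug that merely reduced swelling could appear to save tissue, but your oedema correction deals with that. Blinding keeps expectations from influencing where the border is drawn. Accidental cooling during surgery can also protect the brain, and you are controlling temperature.

Finally, a compound might delay cell death without preventing it. That would matter if you claimed lasting protection or better recovery, but your claim stops at injury at 24 hours, which Nissl sections measure well. Saying "in these mice" likewise keeps it within the population you tested.

If the result comes out as described, you can confidently keep your conclusion. Write: "In male C57BL/6 mice with angiographically patent bilateral P1 segments, the compound reduced oedema-corrected infarct volume at 24 hours after 60 minutes of middle cerebral artery occlusion by 30% compared with vehicle (95% confidence interval, X to Y)."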